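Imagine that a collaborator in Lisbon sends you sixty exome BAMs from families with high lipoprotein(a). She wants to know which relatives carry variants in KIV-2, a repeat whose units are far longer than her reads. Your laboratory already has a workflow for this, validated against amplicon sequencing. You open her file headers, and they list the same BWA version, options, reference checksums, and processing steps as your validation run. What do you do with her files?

You use them as they are. Extract the repeat reads with your usual strict, subtype-matched regions, realign them to one unit, and call variants.

When would that be unsafe? It would be unsafe if her aligner, version, options, or reference differed from yours. The first alignment sorts reads between the repeat and its lookalike neighbors, and later realignment cannot repair that sorting. You would then remap every read with your validated pipeline before extracting. But her headers show an identical pipeline, so remapping would gain you nothing. Go ahead.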